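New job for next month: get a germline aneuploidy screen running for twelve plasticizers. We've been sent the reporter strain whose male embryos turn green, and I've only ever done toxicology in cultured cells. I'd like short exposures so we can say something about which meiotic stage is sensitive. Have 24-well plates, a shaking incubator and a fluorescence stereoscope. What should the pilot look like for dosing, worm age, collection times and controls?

Start with two compounds and the controls, and establish a 24 hour exposure before shortening it. Assuming this is Pxol-1::GFP, green embryos report X missegregation.

1. Synchronize by bleaching and grow at 20°C to young adulthood, about 65 to 72 hours from L1.
2. Shake about 300 worms per well in 0.5 ml M9 with OP50 at 20°C. Check that your incubator holds this, because heat itself produces males.
3. Try 1, 10, 100 and 500 µM, watching for droplets. Worms usually need higher doses than cells. Keep stocks in glass and DMSO at 0.1%.
4. Include vehicle and 100 µM nocodazole, with triplicate wells on three days. A him-8 reporter cross makes a useful scoring control.
5. Wash, then count adults containing green embryos, blinded. Background males are only about 0.1 to 0.2% of progeny, so score hundreds of adults. Record embryo numbers and hatching, since sterility can hide a hit.
6. For staging, pulse for four to six hours, return to plates, and score at 6, 12, 24, 36 and 48 hours. Roughly, the first 12 hours reflect the divisions, diakinesis and diplotene, 24 to 36 pachytene, and 48 earlier prophase.

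Use age-matched controls throughout because nondisjunction rises with age. Plasticizers can linger after washing, so confirm stage assignments by gonad cytology. If gut autofluorescence obscures the embryos, score on a compound microscope.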